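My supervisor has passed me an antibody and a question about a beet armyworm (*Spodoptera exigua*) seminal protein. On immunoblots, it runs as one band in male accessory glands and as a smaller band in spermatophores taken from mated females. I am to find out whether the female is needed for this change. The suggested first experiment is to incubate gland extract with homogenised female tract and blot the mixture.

A homogenate releases enzymes that might never meet this protein naturally, and dissected spermatophores have been exposed to both sexes. Neither tells me whether she is required. I need a spermatophore made away from her, and males of this species will finish one after losing their mate.

I will watch virgin pairs in the dark phase and gently uncouple them five minutes after they join. Each male then stays alive in a clean vial until his spermatophore is complete. I will collect intact ones, snap-freeze them after the same brief delay and extract with inhibitors, so that cutting in the tube does not mislead me.

My lanes will hold virgin accessory gland, external spermatophore, freshly dissected spermatophore and virgin female tract.

I must not treat the external sample as an uncleaved control, since cleavage can happen there too. A smaller band in that lane would point to a male protease, although brief coupling could leave female traces. An intact band would suggest that she, or more time, is needed. The evidence for male-driven cleavage covers only one protein, so mine could go either way.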